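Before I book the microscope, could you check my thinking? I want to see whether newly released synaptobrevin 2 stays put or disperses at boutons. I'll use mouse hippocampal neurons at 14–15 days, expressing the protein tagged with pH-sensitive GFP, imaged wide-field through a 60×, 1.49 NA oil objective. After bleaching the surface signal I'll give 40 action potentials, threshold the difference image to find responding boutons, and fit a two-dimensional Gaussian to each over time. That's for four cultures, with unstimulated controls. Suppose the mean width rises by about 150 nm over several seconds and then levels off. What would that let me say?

The tag is quenched inside acidic vesicles and lights up on fusion, so after surface bleaching your difference image mainly shows newly released synaptobrevin 2. Each spot is that distribution blurred by the optics. Although 150 nm is below your resolution of roughly 200 nm, the blur stays constant, and Gaussian fitting can measure much smaller changes in width given adequate signal. Your unstimulated controls provide a check on focus drift.

With stable controls and agreement across cultures, you could say that newly released synaptobrevin 2 disperses locally over several seconds and then remains confined around the bouton during your recording. Your thinking is sound, so go ahead and book.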